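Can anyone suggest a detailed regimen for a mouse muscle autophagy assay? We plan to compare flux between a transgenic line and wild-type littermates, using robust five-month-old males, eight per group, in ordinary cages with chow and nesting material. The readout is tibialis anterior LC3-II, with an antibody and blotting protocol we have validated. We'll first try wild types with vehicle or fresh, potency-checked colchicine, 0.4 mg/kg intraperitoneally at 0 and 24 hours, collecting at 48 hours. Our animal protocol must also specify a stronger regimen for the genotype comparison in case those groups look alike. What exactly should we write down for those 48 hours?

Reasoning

Why might vehicle and colchicine look alike? The drug and blot are validated, so I set those aside. Eight mice per group should reveal a doubling. That leaves an incomplete block or too little autophagosome formation to accumulate.

Should I raise the dose? A 30 g mouse receives 12 micrograms per injection, totaling 0.8 mg/kg. Lethal doses are only a few mg/kg. Colchicine also leaves tubulin slowly, so its effect outlasts its plasma level. Doubling the dose or frequency would use up much of the safety margin for an uncertain gain.

How much traffic is there to block? These adults are fed, resting and able to keep warm. Insulin and amino acids restrain their muscle autophagy. I think low formation is the likelier limit, and tibialis anterior responds well to fasting.

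How long should they fast? A few daytime hours would add little, since mice eat mainly at night. A full day costs roughly 10 to 15 percent of body weight. Two days can approach 20 percent, even without colchicine. I am moderately confident that one day will be enough, though the comparison then measures fasting flux.

I would run the pilot as planned and write this fallback. Assign each genotype to vehicle or colchicine, with eight mice in each of the four groups. At hour 0, in the morning, weigh them and inject vehicle or 0.4 mg/kg colchicine intraperitoneally, leaving chow available. At hour 24, repeat the injection and move all groups to clean cages with water, nesting material, inedible bedding and no food. Check weight and condition at hours 24, 36 and 48, euthanizing for 20 percent loss or your lower local limit, marked lethargy or hypothermia. At hour 48, collect and snap freeze the muscle. Compare the colchicine minus vehicle difference in LC3-II between genotypes.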